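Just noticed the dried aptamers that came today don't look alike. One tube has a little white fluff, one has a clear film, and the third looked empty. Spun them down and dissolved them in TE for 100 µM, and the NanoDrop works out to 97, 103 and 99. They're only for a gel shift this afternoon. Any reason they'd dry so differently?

Nothing is wrong. Fluff, a clear film and an apparently empty tube are all normal for dried oligos. There is very little material there, and its appearance depends on small differences in residual salt, moisture and whether the droplet stayed frozen under vacuum. Frozen droplets tend to leave fluff, while liquid ones dry to a film that can be invisible.

Your readings of 97, 103 and 99 µM show that all three had the expected amount and dissolved properly. Fold them as usual in your binding buffer and go ahead with the gel shift.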